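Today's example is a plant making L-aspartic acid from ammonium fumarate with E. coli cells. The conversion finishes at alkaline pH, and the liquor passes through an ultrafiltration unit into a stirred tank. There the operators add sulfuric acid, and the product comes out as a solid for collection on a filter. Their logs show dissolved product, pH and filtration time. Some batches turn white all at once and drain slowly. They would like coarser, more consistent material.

Most people would first try seed crystals and slower acid addition, and here they would be right. You may remember that seeding can backfire when a product such as feruloyltyramine precipitates among living cells and must be caught on a coarse filter. In that setting, we start unseeded and filter fresh. But notice the ultrafiltration unit. The cells are gone before any solid forms, and the operators control supersaturation with the acid pump. This is conventional crystallization.

So add acid until the liquor is just supersaturated, and pause. Stir in a slurry of pure aspartic acid crystals, starting at about 1% of the expected product mass. Check that they persist, and give them half an hour to grow. Then resume the acid slowly, with good mixing, until you reach about pH 2.8, where solubility is lowest. Cool gradually, filter, and wash with cold water.

The seeds provide growing surface, which helps avoid the sudden burst of fine particles. Finally, use filtration time and recovery to adjust the dose and acid rate.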